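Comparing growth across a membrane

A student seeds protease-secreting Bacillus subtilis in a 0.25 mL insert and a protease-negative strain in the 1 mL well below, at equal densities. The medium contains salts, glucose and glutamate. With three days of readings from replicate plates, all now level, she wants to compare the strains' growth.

Such readings rise as cells turn nutrients into biomass. When an essential nutrient comes only through a shared enzyme, volumes giving 80% non-producers can stall both Bacillus strains, and swapping compartments can rescue them. Results elsewhere are mixed, so enzyme-dependent cultures need checking across ratios and substrate levels, each to its plateau.

Here, however, glucose and glutamate are directly usable, so neither strain needs the protease. She should compare them as usual, dividing final by initial blank-corrected density and reporting each strain's mean fold increase and spread.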